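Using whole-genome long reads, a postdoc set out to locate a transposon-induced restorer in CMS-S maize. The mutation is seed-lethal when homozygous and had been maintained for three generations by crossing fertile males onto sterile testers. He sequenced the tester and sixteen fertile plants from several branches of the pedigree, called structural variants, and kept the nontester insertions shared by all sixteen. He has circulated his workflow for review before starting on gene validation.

The step to change is the requirement that all sixteen plants agree. Every generation passed through pollen that works only when restored, and disabling any of many genes can restore it. The pedigree has thus been selected repeatedly for new restorers. Long reads may correctly show that a fertile plant lacks the original insertion, whereupon this workflow discards the answer.

First, he should size that risk as 1 − (1 − e)^n, for n plants with independent exception rate e. An illustrative 4% gives nearly even odds of losing the gene. The rate is not well established, and his follow-up genotypes should replace this guess.

Second, he should find the smallest k for which the binomial probability of at most k exceptions exceeds about 95%. Here k is two, so insertions in fourteen or more plants stay.

Third, he should mark absences on the pedigree, because his plants are not independent. Four cousins missing an insertion may have inherited one new restorer, and should count as one possible event. Perfect matches rank first but do not displace near misses.

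Fourth, he should genotype larger families, confirm fertile noncarriers by PCR, and cross them to CMS-S heterozygotes for the original mutation. Ears with normal kernels reveal a nonallelic restorer, leaving the candidate unharmed. Ears with about half defective kernels reveal an allelic noncarrier, which is real evidence against it.

Fifth, he should separate linked candidates by giving carriers pollen from a normal-cytoplasm nonrestorer. Recombinant offspring that retain the restorer will have roughly 50% starch-filled pollen.

Finally, he needs independent alleles that restore fertility and fail to complement the seed lethality. An insertion in the 5′ untranslated region that has no effect would be inconclusive, as it may spare gene function.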